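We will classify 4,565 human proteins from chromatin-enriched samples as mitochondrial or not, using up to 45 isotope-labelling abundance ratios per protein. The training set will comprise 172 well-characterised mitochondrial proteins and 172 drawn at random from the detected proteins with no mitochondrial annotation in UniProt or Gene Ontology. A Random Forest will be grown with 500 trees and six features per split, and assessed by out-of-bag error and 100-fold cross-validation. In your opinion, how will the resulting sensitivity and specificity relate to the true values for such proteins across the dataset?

Out-of-bag assessment and cross-validation both score proteins using trees that were not trained on them. With forest settings fixed in advance, both give nearly unbiased estimates for the populations sampled.

One concern is that 172 negatives might represent the rest of the cell poorly. However, they are drawn at random from the very population to be classified. A group making up 5% of that population should contribute about nine examples and is almost certain to appear. Rarer groups may be missed, but can change overall specificity only by their small share. For an illustrative specificity of 90%, the standard error is roughly 2.3 percentage points, so a different draw should shift the estimate only modestly.

The labels also matter. Unannotated mitochondrial proteins among the negatives would make specificity look slightly worse, but they probably amount to a few percent at most. Well-characterised positives may be easier to recognise than obscure or dual-localised proteins, which limits extrapolation to those groups without biasing the estimate for comparable proteins.

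The reported sensitivity and specificity should therefore be close to the true values for such proteins across the dataset, within roughly five percentage points if performance is near 90%, and the two assessment methods should agree closely. Balanced training does not invalidate either measure at a fixed threshold, because each is calculated within its own class. Precision does depend on prevalence and will be lower across the full dataset than in the balanced set.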